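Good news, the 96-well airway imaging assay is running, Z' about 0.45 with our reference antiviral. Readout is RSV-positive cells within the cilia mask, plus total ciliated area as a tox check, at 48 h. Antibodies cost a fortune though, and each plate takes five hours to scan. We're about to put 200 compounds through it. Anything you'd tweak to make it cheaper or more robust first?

I'd cut the scan time first, since you can test that on images you already have. Reanalyse a plate with fewer fields and z planes and see where Z' starts to fall. Then try 10x with four or so fields, 2x2 binning and three to five planes, measuring RSV-positive area if single cells aren't resolved. Around an hour per plate is a reasonable target.

Before screening, I'd also check the cilia mask. RSV damages cilia, so infected cells can drop out of it, and a compound that strips cilia can look antiviral. Make total RSV signal per well the primary readout and keep the masked count as secondary. Add a nuclear count for toxicity, because ciliated area reflects both viral damage and compound effects.

For cost, titrate each antibody over three or four twofold dilutions, using the smallest volume that covers the cells overnight at 4°C. Directly conjugated primaries save a step if they're bright enough. A fluorescent reporter RSV would eliminate the viral antibody and allow live reads, but needs revalidating, so it's most worthwhile if more screens will follow.

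A Z' of 0.45 is workable for a primary airway model, especially with duplicates. Confirm it on two or three separate days, and run one plate of infected vehicle wells to check for edge effects. Use one donor and one aliquoted virus stock, match DMSO throughout, and wash off mucus consistently before infection. If the window is narrow, try a higher inoculum or a 72 hour endpoint.

I'd screen at one concentration, typically 10 µM, in duplicate on separate plates. With eight vehicle, eight reference and four uninfected wells on each, that's six plates, or eight if you need to avoid some edge wells. Normalise within each plate, then take hits into a dose response in a second donor, confirming by titre or qPCR and repeating on uninfected cultures for toxicity.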